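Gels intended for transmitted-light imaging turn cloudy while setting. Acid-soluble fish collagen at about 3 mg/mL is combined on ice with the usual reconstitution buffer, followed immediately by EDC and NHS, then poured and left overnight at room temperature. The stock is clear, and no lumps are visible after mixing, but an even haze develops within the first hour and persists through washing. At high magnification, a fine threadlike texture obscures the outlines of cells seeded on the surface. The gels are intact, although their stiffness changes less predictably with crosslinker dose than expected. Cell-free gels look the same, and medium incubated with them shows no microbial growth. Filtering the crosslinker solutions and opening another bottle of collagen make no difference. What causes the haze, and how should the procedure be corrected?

The haze is almost certainly collagen fibrils. Reconstitution buffer neutralizes the collagen, which assembles as it warms, scattering light and adding stiffness independently of crosslinker dose. Crosslink without neutralizing instead.

1. Omit the buffer and use the collagen in dilute HCl at pH 3, keeping it at 3 mg/mL final and salt constant across gels.
2. Add fresh EDC/NHS on ice and set overnight as before. Cast a neutralized control, which alone should cloud.
3. If haze persists, check that the mix is still acidic and reduce any added salt.
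4. Once set, wash thoroughly in PBS and check clarity after a night in medium at 37 °C. Late clouding suggests too little crosslinking.
5. Recalibrate stiffness, starting with 22, 50 and 100 mM EDC and NHS at one tenth the molarity, since higher ratios make stiffness less predictable. Expect unstable gels around 10 mM and little further stiffening above 100 mM. These doses suit tilapia collagen, so your range may differ.

Existing gels won't clear, but fluorescent labeling should reveal the cells on them.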